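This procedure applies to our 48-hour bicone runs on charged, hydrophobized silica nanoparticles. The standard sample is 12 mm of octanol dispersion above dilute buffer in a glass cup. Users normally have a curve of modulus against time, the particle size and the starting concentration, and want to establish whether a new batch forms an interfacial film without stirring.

1. Hold dry, partly wet, saturated and dry-over-buffer dispersions 12 mm deep in glass for 48 hours, monitoring haze and supernatant concentration. Water can aggregate particles, and their sediment raises the modulus even without adsorption.

2. If moisture accelerates losses, use dried octanol and disregard readings after appreciable deposition. Determine that time yourself, because the supporting evidence is narrow.

3. Never accept a rise after presaturation as proof of a film, because wet oil may increase settling.

4. Compare pendant drop tension with a particle-free blank. A decrease independently supports adsorption, provided impurities are excluded.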